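A worm geneticist would naturally assume that germ cells without the meiotic marker HIM-3 have not entered meiosis. Yet in mutants lacking the regulators GLD-1 and GLS-1, they enter without it, for unknown reasons, and appear completely blocked.

Similarly, chemotherapy-treated cells can remain senescent but lose their standard senescence stain after a day in bafilomycin, probably because the drug disables the lysosomal enzyme that makes the colour. In both cases, an intervention removes the sign while the process continues.

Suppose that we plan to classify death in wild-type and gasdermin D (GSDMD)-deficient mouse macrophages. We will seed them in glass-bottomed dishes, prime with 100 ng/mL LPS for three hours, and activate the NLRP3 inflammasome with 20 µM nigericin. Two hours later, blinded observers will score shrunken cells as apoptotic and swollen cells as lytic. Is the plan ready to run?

Here too, one outward sign stands for a hidden process, and a treatment that reaches the sign separately can falsify the score. Shrinkage corresponds to the stains, and nigericin to the mutations or drug. If it prevents shrinkage, apoptosis will be undercounted, perhaps enough to reverse the conclusion.

Nigericin can indeed leave GSDMD-deficient cells looking necrotic while their apoptotic caspases are active, probably through its own osmotic effects. Results differ between laboratories, so compare triggers in a pilot, but plan on 5 mM ATP. Include an NLRP3-inhibited control, and ignore transient blebbing.

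Add a caspase-3/7 reporter and 0.1 µg/mL propidium iodide two hours beforehand, then image every few minutes. Pyroptotic cells also turn reporter-positive, so use timing. Score shrinkage with the reporter clearly first as apoptosis, and swelling with simultaneous signals as primary lysis.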